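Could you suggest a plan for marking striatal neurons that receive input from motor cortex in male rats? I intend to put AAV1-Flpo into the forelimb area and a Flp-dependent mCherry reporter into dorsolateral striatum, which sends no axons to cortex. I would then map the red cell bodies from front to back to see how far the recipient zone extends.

Direction becomes a question when two regions are connected both ways. From rat external globus pallidus, for example, AAV1 labels striatal matrix neurons, matching pallidal boutons despite a massive return projection. Labs differ on that result, so there you would compare your labeling with boutons and a retrograde tracer.

Your striatal cells, however, have no axons at the injection site, so they cannot collect virus there retrogradely. You can skip that comparison. Include the usual control without Flpo, confirm that the injection stays within cortex, and map the cells as planned.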